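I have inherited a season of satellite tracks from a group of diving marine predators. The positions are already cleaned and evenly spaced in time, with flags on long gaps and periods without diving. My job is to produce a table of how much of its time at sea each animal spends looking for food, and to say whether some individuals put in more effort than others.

Most people would pool the tracks in a search-versus-transit hidden Markov model. But that could count loose searching as transit, by very unequal amounts, and I would mistake wide searchers for keen travellers.

So I'll fix flagged intervals as known states and also fit a pooled model with focused search, broad search and transit. I'll map both, keeping the extra state only if it confines transit to fast, directed movement. Then I'll total each animal's search and see which differences remain. Without feeding records, I can only call it putative foraging.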